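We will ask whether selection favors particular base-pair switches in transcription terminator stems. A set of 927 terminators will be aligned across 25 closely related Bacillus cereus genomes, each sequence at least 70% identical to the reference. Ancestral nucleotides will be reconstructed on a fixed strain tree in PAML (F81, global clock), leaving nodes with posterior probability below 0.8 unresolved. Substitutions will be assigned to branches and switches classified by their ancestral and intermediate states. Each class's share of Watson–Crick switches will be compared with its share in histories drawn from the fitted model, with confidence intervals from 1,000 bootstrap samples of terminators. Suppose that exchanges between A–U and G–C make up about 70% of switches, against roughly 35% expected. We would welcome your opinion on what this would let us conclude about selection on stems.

Let's write out the ways to leave A–U. Reaching G–C takes two transitions, while reaching U–A or C–G takes two transversions. The first route can pass through a G–U wobble pair, so it is tempting to read its excess as selection for a tolerable intermediate.

But where does our expectation come from? F81 allows unequal base frequencies while giving transitions no rate advantage. It therefore treats the three destinations roughly alike, which explains an expectation near 35%. Real bacterial mutation favours transitions. If each transition is k times as fast as each transversion, a two-step switch on short branches gains roughly k squared, and its share becomes about k²/(k² + 2). With k equal to 2 we get 67%, and with 3 we get 82%. An ordinary mutational bias can thus supply the entire excess without any selective preference among switches.

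Could the same model also give us the wrong ancestors? It could at some nodes, but these genomes are closely related, so most assignments follow from the tip states and are insensitive to the rate matrix. The posterior cutoff removes many of the ambiguous ones. Doubling a class's share would require widespread, directional errors, so the observed 70% is probably sound. The weakness lies in the 35%, and bootstrapping terminators will only put an interval around a comparison with the wrong baseline.

We could conclude that A–U/G–C exchanges are the commonest switches, but not that selection favours them or their wobble intermediates. We should rebuild the expectation with HKY or GTR, with rates estimated from nearby unpaired or fourfold degenerate sites, and expect much or all of the excess to disappear. A sharper test compares G–U with A–C intermediates within this class, separately by direction and on the transcribed RNA. Both routes use the same two transitions in opposite order, so a G–U excess beyond the mutational expectation would support selection on pairing.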